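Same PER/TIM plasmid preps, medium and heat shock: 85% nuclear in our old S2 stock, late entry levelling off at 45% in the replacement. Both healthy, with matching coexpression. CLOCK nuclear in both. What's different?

My best bet is that the replacement has less importin α1, which binds TIM while TIM carries PER into the nucleus. S2 sublines diverge considerably, and some seem to have too little, making entry late and incomplete. Nuclear CLOCK argues against a general import defect, but CLOCK gets in without importin α1.

I'd consider these, in order:

1. To test whether importin α1 is limiting, blot for it in both stocks and cotransfect a constitutively expressed, full-length copy. Earlier, fuller entry in the replacement would point to limited import capacity, so its extra lag shouldn't be read as clock timing.

2. The replacement may have less SGG or CK2 activity, both of which promote entry. Blot PER and TIM from both stocks every two hours from two to twelve hours after heat shock. A delayed or weaker mobility shift would point towards phosphorylation, though poor import can itself leave PER less phosphorylated. Then cotransfect SGG or CK2 (both subunits) and look for restored entry.

3. The balance of DBT and PP2A may differ, changing PER's stability and timing. Suspect this if PER shifts or disappears differently while TIM looks alike. Compare transcripts by qPCR, then add back what's low or partly knock down what's high.

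4. The replacement may have more CRY, making TIM sensitive to room or imaging light. Matching expression early on could hide later TIM loss. A foil-wrapped plate fixed under red light tests this, and darkness is also the fix.

I'd start with one side-by-side experiment containing the importin α1 add-back, the blot time course and a dark plate, keeping total DNA constant with empty vector. Score double-positive cells blind from one hour, since added importin can bring entry forward, and include a sixteen-hour point. If 45% is a true ceiling, the replacement may be a mixed population, which subcloning would reveal as good and poor clones.

If you mainly need the assay working, expand and freeze the old stock now, or get that same subline from its source. Test both for mycoplasma, which healthy-looking cultures can carry, and keep every comparison within one stock.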